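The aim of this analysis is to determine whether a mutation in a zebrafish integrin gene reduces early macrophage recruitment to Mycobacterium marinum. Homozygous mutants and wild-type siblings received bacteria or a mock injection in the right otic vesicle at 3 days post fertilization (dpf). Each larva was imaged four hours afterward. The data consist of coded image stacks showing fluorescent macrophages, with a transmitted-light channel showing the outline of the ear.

The standard readout is the number of macrophages inside the vesicle, and its weakness is that it misses recruited cells that remain outside. This matters at 4 dpf, when macrophages enter less readily and accumulate around the ear. These larvae were injected at 3 dpf, when an interior count at four hours can reveal recruitment defects. We will therefore use the standard readout, without a surrounding band.

A scorer unaware of group will trace the wall in transmitted light and count the macrophages it encloses throughout the stack. For each genotype, net recruitment will be the mean infected count minus the mean mock count, which allows for resident cells and those drawn by the puncture. We will report the difference in net recruitment between genotypes with a confidence interval.

If mutants recruit fewer cells, we will compare total macrophage numbers and responses to leukotriene B4. We will also count macrophages at the wound four hours after tail fin amputation in uninfected 3 dpf larvae. Any statement about specificity will cover only the stimuli tested.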